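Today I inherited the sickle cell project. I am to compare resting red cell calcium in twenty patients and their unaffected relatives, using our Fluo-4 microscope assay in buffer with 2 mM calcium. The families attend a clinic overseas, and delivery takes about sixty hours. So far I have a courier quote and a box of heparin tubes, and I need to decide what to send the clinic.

My instinct is to keep things physiological with warm heparin. But sixty hours of metabolism would leave depleted, leaky cells, and I might mistake their extra calcium for disease. I really need cells that reach my buffer in good condition. Chelation along the way should matter little.

So I will send citrate-phosphate-dextrose-adenine (CPDA) tubes, to be filled completely, refrigerated right away and returned at 4°C with a spacer against freezing. Each shipment gets a healthy sample treated alike.

Can I trust that for sickle cells? Not yet, because the evidence is scant, concerns healthy donors and is not consistent across labs. I will recruit local patients and controls, image them fresh, and repeat at 24, 48 and 72 hours with bouts of shaking in the cold. Dividing by each donor's starting value gives me the drift. If it is not comfortably below my expected difference, we measure at the clinic.

My washing and loading buffers need glucose and calcium. Reintroducing calcium may cause a spike, so I will locate the plateau and standardize the wait. I also need hemolysis readings, since losing fragile cells could make patients look deceptively normal.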